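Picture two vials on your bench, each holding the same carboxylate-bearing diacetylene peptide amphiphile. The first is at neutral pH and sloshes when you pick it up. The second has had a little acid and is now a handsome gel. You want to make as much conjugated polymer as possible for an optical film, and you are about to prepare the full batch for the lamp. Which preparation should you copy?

Start with the neutral liquid, and let measured polymer formation decide any change. That liquid may already contain fibers. Removing their charge strengthens assembly, yet can hinder the reaction, probably because neighboring monomers must meet in just the right orientation. So irradiate 5 mM samples, without added salt, at pH 5, 7 and 9. Follow their spectra from thirty seconds to an hour, integrate from 400 to 700 nanometers, and home in on the largest signal. We have little evidence that seven suits every molecule, which is why you test both sides.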